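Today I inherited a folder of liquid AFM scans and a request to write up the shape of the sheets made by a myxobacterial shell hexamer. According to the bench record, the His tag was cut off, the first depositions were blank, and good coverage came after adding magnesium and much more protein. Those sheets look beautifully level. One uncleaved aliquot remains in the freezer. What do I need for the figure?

Level sheets can arise because magnesium and heavy loading bring untagged protein directly onto mica, where adhesion probably pulls it flat. These scans therefore cannot settle its shape. The blank depositions suggest that cleavage removed its anchor.

I will thaw the uncleaved aliquot and apply 50–100 ng at pH 6.5, leaving out divalent cations. The partly charged histidines should grip the negative surface while the linker permits bending. Before writing "flat", I need profiles across separate, tethered patches. They may still be level, but they will have had a chance to curve.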